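Three HA tags on its tail leave the human TRPM2 channel almost unresponsive to peroxide, I read, though it reaches the cell surface normally. They probably disturb a neighbouring domain that helps it open. So a tagged protein can pass inspection at rest and still answer a stimulus badly.

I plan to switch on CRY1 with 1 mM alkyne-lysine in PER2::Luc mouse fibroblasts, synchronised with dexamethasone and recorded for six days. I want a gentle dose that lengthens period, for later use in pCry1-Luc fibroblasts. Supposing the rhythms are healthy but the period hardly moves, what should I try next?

I would be judging responsiveness through a modified component, and added bulk can hinder a protein's contacts without stopping its everyday work. Luciferase sits on PER2, which binds CRY1. Healthy rhythms would reassure me no more than the channel's arrival at the surface, and I might abandon a dose that works in pCry1-Luc cells, whose PER2 is native.

In suprachiasmatic slices, period effects don't transfer between these lines, possibly because of the fusion. With pCry1-Luc, higher doses give up to twice the lengthening, and 1 mM gives nearly an hour despite looking inactive with PER2::Luc. For fibroblasts that's only a suspicion. I'll keep 1 mM, run it beside vehicle, 5 and 10 mM in both lines with one virus batch, and choose from the pCry1-Luc curve.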